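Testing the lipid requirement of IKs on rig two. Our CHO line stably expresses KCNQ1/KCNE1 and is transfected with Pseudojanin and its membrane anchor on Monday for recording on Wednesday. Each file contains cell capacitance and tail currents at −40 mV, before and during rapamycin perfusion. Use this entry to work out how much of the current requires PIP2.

1. Prepare matched dishes with inactive Pseudojanin plus anchor, because the working enzyme can almost silence IKs without rapamycin.
2. Accept fluorescent cells regardless of amplitude, since a cutoff removes those most affected.
3. Record untreated cells two minutes after break-in and divide by capacitance, to control for rundown and size.
4. Calculate 1 − (mean active density / mean inactive density). Reports of this basal loss are mixed, so measure yours.
5. Trust after/before ratios only if baselines match. Otherwise report the loss, because ratios cover just the remaining current.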